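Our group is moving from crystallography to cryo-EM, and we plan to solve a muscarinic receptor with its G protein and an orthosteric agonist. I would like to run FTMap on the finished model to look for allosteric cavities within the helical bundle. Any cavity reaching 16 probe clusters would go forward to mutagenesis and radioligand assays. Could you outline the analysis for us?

Changing the instrument does not make 16 a safe cutoff. Real GPCR allosteric pockets, including the one in muscarinic M2, can fall below this soluble-protein standard, with some sites drawing only around ten clusters.

Strip away the G protein, agonist and other additions, then run FTMap and FTSite on the helical domain alone. Retain any pocket among the three best in either output, which in FTMap means hot spots 0 to 2. Next, total the counts for hot spots less than 5 Å apart in each pocket, and retain anything that rises into the top three. That last step has helped at known sites but is unproven for new ones. Put aside the agonist pocket and lipid sites, and do not mistake the vacated G protein interface for a confirmed drug site.

The record for ranking comes mostly from crystal structures with a modulator bound, so your modulator-free cryo-EM model may do less well. Treat an absent pocket as unresolved, and send every shortlisted interior cavity to mutagenesis and binding assays, including those under 16.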